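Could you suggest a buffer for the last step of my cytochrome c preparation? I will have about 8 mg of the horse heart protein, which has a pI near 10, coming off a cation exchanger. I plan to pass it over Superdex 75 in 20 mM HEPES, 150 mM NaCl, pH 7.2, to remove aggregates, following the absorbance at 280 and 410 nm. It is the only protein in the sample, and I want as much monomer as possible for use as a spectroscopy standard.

Keep the buffer you have planned. Ordinary salt becomes a problem in gel filtration when you need to preserve a complex held together by opposite charges. Adenovirus C5 hexon and human lactoferrin, for example, stay together at 5 mM NaCl and largely separate at 10 mM, so a suspected pair of that kind deserves a nearly salt-free run.

Your protein is strongly charged, but it has no partner, so there is no binding to lose. Removing the salt would only put your yield at risk. Free lactoferrin, which is also basic, sticks to the resin at low salt, and cytochrome c could do the same.

Equilibrate the column in your HEPES buffer with its full salt. Spin the sample to remove particles, load it in a small volume, and collect fractions while recording both wavelengths. Any large aggregates will emerge ahead of the main red peak. Check the fractions across that peak by SDS-PAGE, leave out any early shoulder, and pool the clean monomer. Run the whole preparation at 150 mM NaCl.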